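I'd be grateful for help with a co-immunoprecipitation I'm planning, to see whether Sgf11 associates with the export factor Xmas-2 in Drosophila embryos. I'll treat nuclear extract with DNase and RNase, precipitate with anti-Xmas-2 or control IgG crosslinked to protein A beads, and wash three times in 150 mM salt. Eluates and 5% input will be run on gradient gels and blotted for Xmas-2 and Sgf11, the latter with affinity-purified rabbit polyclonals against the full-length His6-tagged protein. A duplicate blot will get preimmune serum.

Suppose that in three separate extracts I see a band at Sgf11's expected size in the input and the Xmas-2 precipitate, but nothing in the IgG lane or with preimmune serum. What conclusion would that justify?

Let's first ask what else could make that band. Sgf11 is small, so it runs near antibody light chain, and crosslinked beads can still shed a little antibody or protein A. But shed material should also appear in the IgG lane or on the preimmune blot, and it cannot explain the input band.

Next we consider the polyclonal, which could recognise the His6 tag or an unrelated fly protein. Preimmune serum cannot exclude reactivity acquired during immunisation. However, an impostor would have to match Sgf11's size, bind the affinity-purified antibody and come down specifically with anti-Xmas-2. A histidine-rich protein sticking to beads would appear with IgG too. That combination is unlikely, although loss of the band after Sgf11 depletion would confirm its identity.

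Then we look at the handling. The nucleases remove exposed DNA and RNA, making a long nucleic acid tether unlikely, although protected fragments can survive. Digestion can also make released proteins aggregate, and 150 mM salt is a mild wash, but general carry-over should show in the IgG lane. The crosslinker is used on the beads before they meet the extract, so it won't join fly proteins together.

With Xmas-2 recovery confirmed on its blot, we can conclude that Sgf11 reproducibly associates with Xmas-2 in embryo nuclear extract, in a way that survives nuclease treatment and physiological salt. The result would not show direct binding, since a shared partner such as ENY2 could connect them, nor would it by itself establish a role in export.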